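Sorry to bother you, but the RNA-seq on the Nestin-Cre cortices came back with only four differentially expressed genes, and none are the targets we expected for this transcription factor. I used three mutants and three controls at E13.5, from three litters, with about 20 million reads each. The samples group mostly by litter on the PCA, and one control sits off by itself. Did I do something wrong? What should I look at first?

Probably not. My best bet is incomplete deletion, because the common Nestin-Cre line recombines inefficiently in cortical progenitors this early. Grouping by litter is normal at E13.5, when a few hours of development matter, and 20 million reads is enough.

I'd check these in order:

- Look at reads across the floxed exon in IGV, since whole-gene counts can stay normal in a true knockout. Substantial coverage in every mutant suggests poor deletion, while one mismatched sample suggests a swap or genotyping error.
- If each litter supplied both genotypes, rerun DESeq2 with the design ~ litter + genotype. Otherwise, you may need more littermate pairs.
- Check the odd control's mapping rate, sex (Xist, Ddx3y) and contamination with ganglionic eminence (Dlx2, Gad2) or meninges (Col1a1). Drop it only for a clear technical reason.
- Plot your expected targets within each litter. Consistent small shifts suggest too few replicates.

Before sequencing again, stain E13.5 sections for the factor, because protein can outlast the gene. If it persists, collect at E15.5 to E16.5, or switch to Emx1-Cre, which starts around E10.5, if you need the early stage. If it's gone, consider paralogue compensation or dilution by cells that never express it.

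Next time, aim for five or six littermate pairs, matched for sex and extracted together, and confirm deletion by qPCR before making libraries.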